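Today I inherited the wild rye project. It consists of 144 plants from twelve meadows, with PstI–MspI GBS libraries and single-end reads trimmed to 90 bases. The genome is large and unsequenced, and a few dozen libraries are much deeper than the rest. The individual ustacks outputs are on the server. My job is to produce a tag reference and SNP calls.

My reflex would be cstacks, but it can shed most shared tags without complaint, and my deepest libraries are most exposed. Accumulated errors might make their loci look repetitive, although that is unproven.

I'll let ustacks do the merging. Its input will be one artificial FASTQ holding every consensus, named by plant and locus, with identical high quality scores. The essential flag is `-m 1`, because a lone record stands for an entire locus. For variable material, `-M 2 -N 4` is my starting point. A cluster stays if at least 72 different plants contribute.

Some alleles will still be separate and would each attract their own reads, making heterozygotes disappear. I'll therefore blastn the survivors against each other and keep one from every group that is at least 98% identical. Bowtie 2 and GATK follow, with roughly eight reads required per call.

The evidence is slim and involves older releases, so I'll verify that a comparable cstacks run finds little I've missed. When I subsample reads, shared tags should climb and level off with depth. If loosening the presence cutoff reduces SNPs, I'll look for leftover allelic duplicates.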